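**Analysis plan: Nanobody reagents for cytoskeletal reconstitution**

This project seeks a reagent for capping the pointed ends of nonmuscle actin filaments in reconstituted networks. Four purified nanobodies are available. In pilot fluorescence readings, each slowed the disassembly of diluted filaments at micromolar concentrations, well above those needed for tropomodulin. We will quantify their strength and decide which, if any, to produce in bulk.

**Rationale.** No nanobody will be rejected on the pilot readings. A capper can shut off subunit addition at doses some two orders of magnitude below those that restrain dissociation. Support for this is confined to one protein family in vitro, so we will test each nanobody without assuming any ratio.

**Primary measurement.** We will preincubate each nanobody with seeds containing 0.8 µM F-actin and 8 nM capping protein. Elongation will be initiated with 2 µM monomer (8% pyrene-labeled) in polymerization buffer and scored by initial slope. Doses will run from 1 nM to 10 µM and be widened if the midpoint is not enclosed. The nanomolar points are essential, because micromolar doses could all give maximal inhibition.

**Secondary measurement.** Filaments assembled from 10 µM actin (20% labeled) and 0.1 µM capping protein will be incubated with nanobody, then diluted well under the pointed-end critical concentration of roughly 0.6 µM. Single-exponential fits will supply the rates.

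**Estimation.** Within each assay, rates relative to the nanobody-free control will be fitted to r = 1 − A·c/(K + c). Here c denotes concentration, A the greatest fractional inhibition, and K the midpoint. Tropomodulin will undergo both titrations.

**Controls.** Single-filament imaging will establish whether barbed-end growth is unaffected, and sedimentation velocity will assess monomer binding. Sequestration could contribute at micromolar doses but cannot account for strong inhibition at tens of nanomolar. Upper doses will be screened for nucleation, which could conceal capping.

**Combination with tropomodulin.** Disassembly titrations will be repeated at a constant, partly inhibitory tropomodulin level. A downward midpoint shift will suggest cooperation. Greater protection without a shift will suggest coexistence.

**Reporting and selection.** We will tabulate an apparent dissociation constant for elongation and an IC50 for disassembly, leaving true affinity to direct binding measurements. Elongation will guide our choice of growth blocker, while disassembly will guide our choice of stabilizer.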